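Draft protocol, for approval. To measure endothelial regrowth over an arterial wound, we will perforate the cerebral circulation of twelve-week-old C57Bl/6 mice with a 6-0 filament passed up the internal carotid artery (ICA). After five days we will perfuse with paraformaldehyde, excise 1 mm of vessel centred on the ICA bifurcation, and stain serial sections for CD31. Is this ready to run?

The excision is centred on the place where an instrument is meant to arrive, although nobody watches it get there. A stiff probe in a soft, curved tube can go straight through the wall at a turn, leaving the damage short of its destination.

Here the ICA turns sharply just inside the skull, which is probably why the filament in C57Bl/6 mice usually appears to exit from that proximal stretch. Your sample would often contain unwounded artery, and its continuous endothelium could be scored as complete healing. The site also varies between animals, and probably with strain or filament size, so revise the collection before starting. These landmarks still need histological confirmation.

1. In freshly euthanized pilot mice, advance your filament about 2 mm beyond resistance and leave it there. Remove the calvarium, ease the brain from the skull base, and record the exit.
2. In study mice, cut the ICA flush with the inner opening of the carotid canal, under direct vision.
3. Make the other cut beyond the bifurcation, keeping a middle cerebral stump and the proximal anterior cerebral artery.
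4. Section from the proximal end, and score regrowth only at an identified wound with intact vessel on both sides.
5. If the wound is missing or reaches the cut edge, examine the stump in the skull base.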